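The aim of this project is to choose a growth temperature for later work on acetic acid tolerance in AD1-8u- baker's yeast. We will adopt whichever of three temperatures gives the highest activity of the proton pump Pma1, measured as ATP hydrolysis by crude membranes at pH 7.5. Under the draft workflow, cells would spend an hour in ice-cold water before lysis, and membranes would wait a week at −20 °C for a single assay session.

Only membranes from unstarved cells, assayed without freezing, will enter the ranking. The draft workflow abolishes detectable Pma1 activity at pH 7.5 in crude AD1-8u- membranes, so it would have us choose a temperature from background noise. We will instead lyse cells immediately after harvest and measure activity that day, with all three temperatures represented in each session. Any extension to another strain or storage condition will begin with a comparison against fresh, unstarved membranes. The temperature with the highest mean Pma1 activity per milligram across independent cultures will be adopted.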